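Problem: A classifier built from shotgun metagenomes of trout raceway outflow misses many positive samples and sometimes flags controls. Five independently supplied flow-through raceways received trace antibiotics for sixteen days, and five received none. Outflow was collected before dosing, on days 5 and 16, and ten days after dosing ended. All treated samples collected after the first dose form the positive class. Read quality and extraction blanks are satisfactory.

Flowing water can lose an antibiotic-related community shift within a week of washout, even when fish skin remains altered. At low doses, the shift may also take two weeks to emerge. Your positive class may therefore contain two dates that resemble controls, whichever sequencing method you use.

Remedy: Check the labels before tuning the model.

1. Set aside test raceways. Build taxonomic profiles at equal depth for the others and calculate Bray–Curtis dissimilarities.
2. Run PERMANOVA against same-day controls for each date, permuting raceways. Compare treated-to-control distances with control-to-control and baseline distances. With n raceways, chance R² averages 1/(n−1).
3. Label day 16 disturbed if it diverges. Treat day 5 as uncertain, and label washout samples "no detectable disturbance" unless excess divergence remains. Omit ambiguous sets and store dosing history separately.
4. Retrain with baselines and controls as negatives, and check that test scores rise and then fall.

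These timings rest on limited tank evidence, so let your own comparisons decide. Normal-looking outflow does not establish that the trout have recovered.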